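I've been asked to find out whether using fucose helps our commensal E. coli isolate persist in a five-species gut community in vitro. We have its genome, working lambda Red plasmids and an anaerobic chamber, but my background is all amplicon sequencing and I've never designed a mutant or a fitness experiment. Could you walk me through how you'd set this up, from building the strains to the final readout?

I'd build a mutant that can't use fucose and compete it against its parent in the community, with and without fucose. First confirm that your isolate grows anaerobically on L-fucose, and check its antibiotic sensitivities so your markers will work.

Delete fucI or fucK, which block early steps. Avoid fucA, whose loss accumulates a toxic intermediate. Amplify an FRT-flanked resistance cassette with 50 base homology arms and electroporate it into cells expressing Red, grown at 30 °C with about 10 mM arabinose if you have pKD46. Verify both junctions, cure the plasmid and remove the cassette with Flp. If the isolate resists, try arms of about 500 bases. Keep two independent mutants, confirm that they fail on fucose but grow normally on glucose, and restore the gene in one to show that any defect reverses.

Use a prereduced, low-sugar medium that keeps all five species through several transfers, and pilot this first, since it is often the hardest part. Mix parent and mutant 1:1 and test them with and without the other four species, each with and without about 10 mM fucose. Run five independent cultures per condition at 37 °C, diluting 1:100 every 24 to 48 hours for seven transfers. If a member releases fucose from mucin, add a mucin condition as the more natural test.

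Freeze pellets at the start and every transfer. Your 16S sequencing will track the community but cannot distinguish the two E. coli strains, so use qPCR for the deleted gene and the deletion junction, calibrated on known mixtures. Plate aerobically on MacConkey for absolute E. coli counts, provided no other member grows there.

Plot the log mutant to parent ratio against transfers and compare slopes, treating each culture as one replicate. A steeper decline with fucose shows that using it helps. To claim persistence, finish by putting each strain into the community separately and showing that the mutant settles lower or washes out.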